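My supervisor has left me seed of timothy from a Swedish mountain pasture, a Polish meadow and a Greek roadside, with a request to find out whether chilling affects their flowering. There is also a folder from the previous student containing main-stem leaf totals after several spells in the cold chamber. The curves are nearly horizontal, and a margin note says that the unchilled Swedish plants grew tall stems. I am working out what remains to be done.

The question is still open. Horizontal curves are common in timothy even where cold makes heading possible or weeks earlier. Those tall stems settle nothing either, since unchilled northern plants often elongate while the apex stays vegetative.

So I must watch flowering itself. I will give vegetative plants 0, 2, 10, 12 or 15 weeks at 4–6 °C in short days, timed to finish together, alongside known northern and southern references. Afterwards they go to 15–20 °C with 16 h of light. Using 20 h is tempting, but it could let the Swedish plants skip a requirement they have at 16 h.

Over roughly 100 days I will note each plant's heading date or failure to head. I will tally vegetative, elongating and generative tillers, keeping main and side shoots apart and opening uncertain tips.

If only chilled plants head, I will write "cold-requiring at 16 h." If cold just speeds or increases heading, the accession is facultative, and if heading is equally good without it, unresponsive. Should nothing head, I will try longer days. This protocol rests on little evidence, so I will confirm that the references separate and run it twice.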